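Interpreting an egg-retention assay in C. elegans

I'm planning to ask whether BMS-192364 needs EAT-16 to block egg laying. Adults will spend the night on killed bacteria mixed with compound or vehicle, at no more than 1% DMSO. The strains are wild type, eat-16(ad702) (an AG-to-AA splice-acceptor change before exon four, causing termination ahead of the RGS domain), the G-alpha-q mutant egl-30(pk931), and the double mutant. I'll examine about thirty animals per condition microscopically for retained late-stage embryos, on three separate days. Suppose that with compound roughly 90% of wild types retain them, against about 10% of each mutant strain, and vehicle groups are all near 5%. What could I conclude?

Embryos keep developing in the uterus, so late stages indicate delayed laying. EAT-16 switches off EGL-30, which promotes laying, and ad702 should remove that brake.

Your result would show that the compound causes retention in wild types and that this effect largely requires normal EAT-16 and EGL-30 function. It would not identify either as the target. Overactive G-alpha-q signalling could override a block elsewhere, and vehicle scores near 5% are too low to reveal hyperactive laying. The double mutant cannot establish pathway order because both single mutants are already almost fully resistant. If other hyperactive layers, such as goa-1 mutants, remained sensitive, that would favour a specific role for EAT-16.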